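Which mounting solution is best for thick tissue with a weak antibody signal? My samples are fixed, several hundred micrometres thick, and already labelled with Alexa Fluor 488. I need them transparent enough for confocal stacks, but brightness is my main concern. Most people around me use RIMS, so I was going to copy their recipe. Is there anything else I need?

Cut the iohexol (Histodenz) and let other solutes raise the refractive index. Iohexol and similar iodinated contrast agents suppress fluorescence from xanthene dyes, yours included. More means dimmer, and RIMS contains about 80-88%.

Try OPTIClear, an aqueous mix of 20% N-methylglucamine, 25% 2,2'-thiodiethanol and 32% iohexol (each w/v), brought to pH 7-8 with hydrochloric acid. Allow around six hours at 37 °C, then image in it promptly. Your dye will still be dimmer than in buffer. The gain isn't established for every tissue, so check spare pieces against RIMS at equal laser power and detector gain.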